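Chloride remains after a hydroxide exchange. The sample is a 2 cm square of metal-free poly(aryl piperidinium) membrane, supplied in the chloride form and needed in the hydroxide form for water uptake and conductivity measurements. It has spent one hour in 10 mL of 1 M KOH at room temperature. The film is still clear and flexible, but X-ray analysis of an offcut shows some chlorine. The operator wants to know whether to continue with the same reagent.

The likely cause is that one small bath has reached equilibrium with the chloride it released. The remedy is more fresh KOH.

Before extending a strong-base treatment, consider whether the material is held together by metal ions. The benzobistriazolate framework Co2Cl2(bbta), for example, can form significant Co(OH)2 in KOH, probably because cobalt is drawn away from its linker. It calls instead for three day-long soaks in 1 M aqueous ammonia at room temperature, using 1 mL per mg each time. That advice rests on slim evidence and not all laboratories agree, so verify such a product by powder diffraction and elemental analysis.

This membrane contains no metal, so that side reaction cannot occur. The polymer is also designed for alkaline service, and a weak base would only make chloride removal less effective. Finish the exchange in the usual way.

1. Wearing gloves and eye protection, prepare fresh 1 M KOH in water that is free of carbon dioxide.
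2. Immerse the film in about 50 mL in a capped polypropylene bottle at room temperature, with both faces exposed.
3. Replace the solution at least three times over 24 to 48 hours, or follow the supplier's schedule. These changes matter most, because each one discards chloride that would compete for the exchange sites.
4. Rinse with degassed deionized water under nitrogen until the washings are close to neutral. Retained KOH would exaggerate the conductivity.
5. Analyze another offcut for chlorine, and add a further bath if the signal persists.
6. Keep the film wet and protected from air, and measure it promptly.

If the chlorine has gone but conductivity is low, check for air exposure during transfer. Carbon dioxide converts hydroxide into less mobile carbonate and bicarbonate.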